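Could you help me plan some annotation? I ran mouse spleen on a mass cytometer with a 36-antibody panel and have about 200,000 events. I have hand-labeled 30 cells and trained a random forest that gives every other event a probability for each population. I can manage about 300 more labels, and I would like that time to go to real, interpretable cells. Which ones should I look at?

A hasty plan would dodge doublets by choosing moderately uncertain events, near the 75th percentile. On cleaned data, expect that to train a worse classifier than random picking would.

Gate out doublets and debris first, using DNA signal and event length. For each remaining unlabeled cell, calculate entropy from its class probabilities, H = −Σ p log₂ p. Label the ten highest, refit, and repeat until your labels are spent. Reject suspicious events individually, and keep working from the top. This advice is unproven if many doublets survive gating.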